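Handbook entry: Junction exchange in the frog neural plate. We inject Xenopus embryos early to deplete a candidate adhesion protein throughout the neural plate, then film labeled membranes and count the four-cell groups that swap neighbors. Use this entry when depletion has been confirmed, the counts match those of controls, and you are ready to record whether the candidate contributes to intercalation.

Test patchy depletion before closing the record. Junctions compete, so weakening them all can preserve the balance that decides which survives.

1. Inject the same reagent with a tracer into single cells at a later cleavage stage, so that depleted cells meet normal ones.
2. Map the tracer in each quartet and every cell touching it, because the protein may act at the group's outer boundary.
3. Classify quartets by whether depleted cells are separating, meeting, or surrounding, and whether one or both of a pair are affected. Take most care here, since pooling lets harmless arrangements hide disruptive ones.
4. Once controls finish, score quartets as unchanged, stalled at a four-way vertex, completed, or missorted. Waiting avoids counting normal intermediates as failures.
5. Divide defective by scored quartets in each class. Compare with unlabeled groups in the same embryo and with uniformly depleted groups, because excess failure in mixed groups suggests sensitivity to differences between neighbors.

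This reasoning rests on limited work in the fly eye, so let these comparisons decide whether it holds in frogs.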